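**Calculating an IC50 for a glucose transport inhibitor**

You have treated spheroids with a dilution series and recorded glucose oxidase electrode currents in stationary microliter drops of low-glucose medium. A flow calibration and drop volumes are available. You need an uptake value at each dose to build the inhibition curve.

Rule out retained hydrogen peroxide first. The electrode detects this enzyme product, whose buildup in some setups hides uptake and can distort the IC50. Convert current directly only if an enzyme-free electrode stays near baseline and tissue-free drops read correctly, evaporation aside.

Otherwise, model both species. Record for hours, multiply background-subtracted current by the remaining volume fraction, and fit a·exp(−kP·t) + c·exp(−kt), measuring kP in motionless peroxide-only drops. Plot k − S/(F·V0) against dose, using calibration slope S, Faraday's constant F, and initial volume V0. Validation is limited, so confirm with endpoint glucose assays.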